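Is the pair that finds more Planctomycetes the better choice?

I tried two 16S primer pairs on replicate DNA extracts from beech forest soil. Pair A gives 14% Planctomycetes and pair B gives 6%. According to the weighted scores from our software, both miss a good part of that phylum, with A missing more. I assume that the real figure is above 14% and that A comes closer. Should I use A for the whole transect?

You cannot tell yet, because 14% is not a lower bound. Coverage describes database entries, while your percentages come from a contest among templates. If your Planctomycetes amplify above the sample average, they gain share despite their predicted gaps. Either pair, or both, could be overshooting.

Go back to those extracts with validated qPCR assays for Planctomycetes, the other common groups, and all bacteria, preferably using two assays for the total. Divide group copies by total copies, then divide each read share by that fraction. A ratio of two would mean a twofold excess, and one half would mean a twofold deficit. Take both seriously when they exceed replicate noise.

Also redo the prediction by simply counting mismatches. There are hints that this tracks reads better than weighting does, which you can check with your own data. Mismatches near the 3′ end can still cause losses.

Choose on agreement across groups, together with richness at equal depth, reproducibility, and organelle content. A mock community can help when qPCR itself is in doubt.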